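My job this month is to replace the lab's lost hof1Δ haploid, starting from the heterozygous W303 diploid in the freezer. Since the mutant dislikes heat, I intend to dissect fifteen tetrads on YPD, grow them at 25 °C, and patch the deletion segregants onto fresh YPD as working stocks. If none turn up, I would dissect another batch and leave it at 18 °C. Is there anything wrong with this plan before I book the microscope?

The 25 °C is right, but the plates are wrong. I was assuming that rich food is easiest on a sick cell. In W303, though, hof1Δ spores can all die on YPD at 25 °C, while most grow on synthetic glucose medium at that same temperature. The reason isn't known. I could work through all fifteen tetrads, get no mutants, and wrongly decide that the deletion is lethal. My fallback is weak too, since colder YPD saves only some spores.

I need synthetic plates with 2% glucose and the supplements for all of this strain's auxotrophies, and the spores should go straight onto them. I'll still use 25 °C, because at 30 °C or above they fail on synthetic medium as well. Over the following week I expect most mutants to come up as smaller colonies than their wild-type sisters, and I'll genotype them to be sure.

The working stocks also have to change, because recovered mutants grow extremely slowly on YPD. I'll pour enough synthetic plates for both dissection and patching, and keep everything on them at 25 °C.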